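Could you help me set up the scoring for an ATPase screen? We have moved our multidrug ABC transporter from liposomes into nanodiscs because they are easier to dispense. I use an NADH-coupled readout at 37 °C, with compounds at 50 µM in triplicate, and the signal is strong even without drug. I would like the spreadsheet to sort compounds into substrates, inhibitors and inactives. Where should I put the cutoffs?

Label the columns "raises," "lowers" and "unchanged," because no cutoff here establishes transport. Changing membranes can flip a substrate's effect. ABCG2 is stimulated by topotecan in liposomes and slowed by it in discs, where it probably closes more slowly loaded than empty. Your strong baseline may still rise, too, as ABCG2's does with the smaller estrone-3-sulfate.

Put vehicle, a known stimulator and a known inhibitor on each plate. Titrate hits in both directions, retest them in liposomes, and classify them by direct transport. The precedent is narrow, so check your own known substrates first.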